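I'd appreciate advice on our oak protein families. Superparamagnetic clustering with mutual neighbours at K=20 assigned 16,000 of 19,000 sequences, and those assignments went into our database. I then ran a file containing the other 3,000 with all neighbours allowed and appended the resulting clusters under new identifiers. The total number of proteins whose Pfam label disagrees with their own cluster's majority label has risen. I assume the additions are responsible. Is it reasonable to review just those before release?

Yes, review the additions. Blaming newly placed proteins is risky when the entire collection is reclustered at a larger K, because established families then gain edges and their assignments can deteriorate. Your second run contained only the 3,000 leftovers. The original clusters kept their members and majority labels, so their mismatch count cannot have changed. Every extra mismatch belongs to an appended cluster.

Go ahead with ordinary quality control. For each new cluster with at least four annotated members, assign the Pfam label shared by at least half of them. List members that lack that label or carry conflicting ones. Inspect their alignments for short matches, incomplete gene models or a single domain shared by otherwise different proteins. Mark clusters with too few annotations as unevaluated, and examine those with no qualifying label by hand.

Then calculate the mismatch rate among the evaluated additions, since a total count can rise even when most additions are good. Release the clusters that meet your accuracy requirement and leave the rest provisional. This increase gives you no reason to rerun the original 16,000.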